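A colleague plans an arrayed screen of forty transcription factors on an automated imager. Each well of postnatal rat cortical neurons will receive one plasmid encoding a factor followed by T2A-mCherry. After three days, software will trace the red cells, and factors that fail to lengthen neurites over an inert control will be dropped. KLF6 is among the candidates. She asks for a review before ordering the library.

Every factor here shares a reading frame with its reporter, and for KLF6 that matters. Untagged KLF6 makes these neurons' neurites about a third longer, but KLF6-T2A-mCherry does less and could be scored as inactive. Expect most of the gain to go, although the evidence for that amount is slim. Nobody knows the cause, and a bright red signal cannot certify full activity. Whether the other factors suffer likewise is not established.

Express untagged, wildtype KLF6, and give the software a separate EGFP plasmid to trace, at one part reporter to four parts test plasmid. Use postnatal day 7 neurons, match an EBFP control for backbone and total DNA, and confirm by immunostaining that green cells have elevated KLF6.

For any factor she wants to keep linked, run linked, untagged and control wells together. The linked form is acceptable if it beats the control and matches the untagged form with adequate precision.

The screen can proceed with KLF6 untagged, and no linked candidate should be dropped until it has been retested untagged.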